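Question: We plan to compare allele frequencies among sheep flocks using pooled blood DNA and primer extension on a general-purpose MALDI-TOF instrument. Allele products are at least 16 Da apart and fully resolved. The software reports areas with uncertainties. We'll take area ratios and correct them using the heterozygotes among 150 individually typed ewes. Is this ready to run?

Best answer: Overlapping peaks are the usual worry, but yours are resolved. I'd look instead at a scale that is anchored only in its middle. Its ends depend on a missing component reading as nothing, and fitting software can find a little signal where there is none.

On Sequenom instruments, absent alleles often get small areas, probably from baseline noise, so homozygotes stray inward. If your machine does likewise, flocks near fixation will look more diverse and more alike than they are. That is only a suspicion on your platform, but the ewes can settle it.

Subtract each peak's uncertainty from its area, discard assays with almost no signal, zero the negatives, and recompute the proportion. Plot intensity against proportion for both versions. If homozygotes tighten while heterozygotes stay put, use subtraction for ewes and pools alike. Then replace your one-point correction, which can't fix displaced homozygotes: map each SNP's AA, AB and BB means to 0, 0.5 and 1, interpolate the pools linearly, and clamp anything outside.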